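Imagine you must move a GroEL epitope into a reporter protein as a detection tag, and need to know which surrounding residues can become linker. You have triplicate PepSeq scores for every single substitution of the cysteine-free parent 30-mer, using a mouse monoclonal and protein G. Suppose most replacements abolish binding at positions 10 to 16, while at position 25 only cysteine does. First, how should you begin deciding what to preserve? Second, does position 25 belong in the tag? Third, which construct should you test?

1. Require several chemically different substitutions to agree before preserving a residue as a contact. Check distant cysteine variants against serine, alanine and wild type, and set cysteine aside if it consistently differs.

2. Nothing here shows that position 25 is needed. In this assay, introducing cysteine can reduce enrichment even outside the epitope. Other flanking changes can shift scores too, so preserving every position with one low score would lengthen the tag needlessly.

3. Keep positions 10 to 16, treat position 25 as replaceable, and test that fusion for antibody binding.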